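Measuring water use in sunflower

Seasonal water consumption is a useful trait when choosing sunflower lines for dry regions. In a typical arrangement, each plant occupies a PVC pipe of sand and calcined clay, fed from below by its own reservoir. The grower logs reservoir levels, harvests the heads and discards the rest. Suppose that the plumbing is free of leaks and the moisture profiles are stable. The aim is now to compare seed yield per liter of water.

Sound plumbing does not establish that plants will grow normally. Two precautions should precede the comparison.

First, fit each pipe, including those in guard rows, with polyethylene tubing left open at the base to preserve capillary contact. Do so even when roots will be discarded. Soybean in such columns can develop small shoots and shallow roots when the liner is absent, and accurate water records from stunted plants may say little about a normal crop. The mechanism is unknown, and the evidence does not extend to sunflower. Anyone wishing to dispense with liners should first measure sunflower shoot mass and rooting depth in replicated pipes of both kinds.

Second, raise sunflowers to maturity in the chosen clay product. Reject a mix that produces necrotic spotting or early death, however well it conducts water.

Then multiply each reservoir's fall in level by its cross-sectional area to obtain water use, omitting about four days after any water table adjustment. At harvest, open a few well-watered columns to confirm deep rooting.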